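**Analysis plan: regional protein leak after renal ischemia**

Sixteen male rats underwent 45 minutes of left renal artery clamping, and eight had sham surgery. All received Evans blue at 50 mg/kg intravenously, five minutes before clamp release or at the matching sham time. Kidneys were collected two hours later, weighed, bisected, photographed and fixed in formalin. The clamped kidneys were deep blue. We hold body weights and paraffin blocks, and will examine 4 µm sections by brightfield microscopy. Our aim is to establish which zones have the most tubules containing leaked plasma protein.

The customary analysis would count blue tubules, but this can return almost no leak in a kidney full of escaped albumin. In thin paraffin sections, leaked dye can be invisible even without a counterstain, while blood in vessels remains blue. Our primary readout will therefore be albumin immunohistochemistry.

1. **Staining.** After dewaxing, antigen retrieval and quenching of endogenous peroxidase, sections will receive rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C. Peroxidase-conjugated secondary antibody will follow at 1:400 for 50 minutes, then diaminobenzidine (DAB) for five minutes and hematoxylin for one. We will adjust retrieval and dilution until shams show only light staining of vessels and small tubular droplets.

2. **Controls.** Injured tissue will also undergo no-primary and DAB-only runs, because hemoglobin in trapped red cells and heme casts develops DAB by itself.

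3. **Primary outcome.** A tubule is positive if it has brown luminal material or diffusely brown cytoplasm. Vessel contents and small reabsorption droplets are excluded. We will report 100 × positive tubules / tubules examined for cortex, corticomedullary boundary and medulla.

4. **Gross leak.** Staining should agree with parenchymal color in the photographs and with the rise over shams in 100 × kidney weight / body weight.

5. **Reperfusion.** On an adjacent unstained section, blue red cells will be recorded as blood that entered after release, and unstained cells as blood already present. Distended vessels packed with blue cells will suggest trapping. Unstained glomeruli and capillaries will suggest failed reflow, with no inference about their barrier.

The evidence that leaked dye escapes detection is limited and qualitative, so we will compare matching fields on the paired slides. Brown tubules that are colorless on the unstained slide will still count as positive. This analysis cannot date the leak or distinguish glomerular from peritubular passage.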